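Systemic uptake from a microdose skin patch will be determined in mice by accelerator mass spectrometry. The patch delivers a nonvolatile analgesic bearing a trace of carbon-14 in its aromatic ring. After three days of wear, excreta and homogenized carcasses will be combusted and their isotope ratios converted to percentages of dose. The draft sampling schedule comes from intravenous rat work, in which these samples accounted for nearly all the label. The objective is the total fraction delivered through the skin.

Breath will be added to the schedule, because no detector sensitivity can recover carbon already exhaled. Mice may oxidize label that rats do not, and oral mouse values would not bound losses from a patch.

Throughout wear, exhaust from individual sealed chambers will cross duplicate isopropanol traps and then duplicate 1 N NaOH traps, kept on ice and renewed at 4, 8, 12 and 24 hours, then daily. Exhaled carbon-14 above undosed-animal background will count as delivered dose. Its share could approach a quarter, but that estimate is weakly supported, so only measured values will enter the total.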